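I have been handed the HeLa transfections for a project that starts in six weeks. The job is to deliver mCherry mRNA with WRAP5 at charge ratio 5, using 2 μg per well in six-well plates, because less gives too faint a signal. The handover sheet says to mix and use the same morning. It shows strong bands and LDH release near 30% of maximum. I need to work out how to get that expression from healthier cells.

My instinct is to mix at the last minute to protect potency, but these particles can become gentler in storage and still express well. So I should assemble them this week and give them a month at 4 °C. They have to be stored already mixed. I will hold back peptide and frozen mRNA for a fresh control, then compare both batches on one plate and one blot, since the evidence is slim. If the older batch releases less LDH, ideally well under 20%, and makes enough mCherry, I will use it.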